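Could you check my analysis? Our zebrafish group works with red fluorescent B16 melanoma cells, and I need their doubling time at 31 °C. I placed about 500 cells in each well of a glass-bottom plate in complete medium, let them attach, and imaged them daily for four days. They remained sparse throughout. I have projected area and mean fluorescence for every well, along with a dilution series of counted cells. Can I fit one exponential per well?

Yes, go ahead. A single rate becomes misleading when a curve combines growth with a later phase of loss. That can happen to B16 in larval yolk, where burden may climb for three days and then fall sharply, probably through host rejection. Yolk results vary among labs, so anyone grafting these cells should check with daily images and a second injection site. Your cells are in wells of medium, with room to divide and no host to reject them.

1. Subtract background and calculate B = projected area × mean intensity, summed over each well.
2. Use the dilution series to confirm that B is proportional to cell number across your range.
3. Fit ln B(t) = a + kt for each well, and inspect the residuals as you would for any regression.
4. Calculate doubling time as ln(2)/k, and report its mean and spread across independent platings.

Expect slower division than at 37 °C, and describe the result as the doubling time in culture at 31 °C.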